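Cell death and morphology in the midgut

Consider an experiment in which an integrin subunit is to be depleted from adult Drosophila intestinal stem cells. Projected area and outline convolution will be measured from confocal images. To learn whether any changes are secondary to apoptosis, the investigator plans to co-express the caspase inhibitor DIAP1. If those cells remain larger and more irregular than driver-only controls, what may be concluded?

That comparison cannot establish persistence, because DIAP1 expressed alone enlarges these stem cells. Large cells, normally rare, become several times more common. The effect is known for one line, driven by esgSu(H) in the posterior midgut of mated females at 29°C, and other lines should not be presumed neutral.

The design therefore requires a group carrying the same DIAP1 line and driver without the knockdown. Induce and image it alongside age-matched driver-only controls. A higher proportion of large cells shows that the line shifts the baseline. Then compare knockdown plus DIAP1 with DIAP1 alone. Further enlargement supports persistence. Similar enlargement is inconclusive, since the original phenotype could have either survived or been replaced by the inhibitor's own.

Outlines need attention too, because larger cells are more convoluted whether or not they express DIAP1. One workable approach is to compare similarly sized cells across genotypes. Retain the all-cell analysis, as selection by size can discard part of a real phenotype. For both measurements, base the verdict on the DIAP1-only group.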